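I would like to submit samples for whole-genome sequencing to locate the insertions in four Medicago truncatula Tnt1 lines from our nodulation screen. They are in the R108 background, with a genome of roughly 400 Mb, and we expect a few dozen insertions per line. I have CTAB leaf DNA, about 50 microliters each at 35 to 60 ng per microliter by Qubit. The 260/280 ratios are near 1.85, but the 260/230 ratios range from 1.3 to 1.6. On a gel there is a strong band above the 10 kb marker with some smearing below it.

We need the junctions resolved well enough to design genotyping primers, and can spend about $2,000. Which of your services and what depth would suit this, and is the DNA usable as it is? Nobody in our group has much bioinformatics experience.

We recommend Illumina whole-genome sequencing with 150 base paired-end reads at 30 to 40 times coverage, or about 12 to 16 Gb per line, plus insertion-site analysis. Reads spanning the Tnt1 ends will resolve most junctions to the base. Four libraries with sequencing should typically fit your budget, but request a quote that includes analysis.

Your DNA is sufficient in amount and size. The low 260/230 ratios suggest polysaccharide or reagent carryover, so do a bead cleanup or request one with submission. Treat with RNase first if you haven't, elute in 10 mM Tris, and keep some back for PCR.

Ask for mapping against R108 rather than A17, with a spreadsheet listing each insertion's position, orientation, affected gene, likely zygosity and 500 bases of each flank. You can then genotype using two flanking primers for the wild-type allele, and one flanking primer with a Tnt1 primer for the insertion. Ideally, submit DNA from plants showing the phenotype, so you can prioritize homozygous insertions and test them for cosegregation.

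Nanopore sequencing at about 20 times coverage is the fallback for insertions in repeats or suspected rearrangements, and is best done with fresh, cleaner DNA. If these lines came from the Noble collection, check its flanking sequence database first, as some junctions may already be listed.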